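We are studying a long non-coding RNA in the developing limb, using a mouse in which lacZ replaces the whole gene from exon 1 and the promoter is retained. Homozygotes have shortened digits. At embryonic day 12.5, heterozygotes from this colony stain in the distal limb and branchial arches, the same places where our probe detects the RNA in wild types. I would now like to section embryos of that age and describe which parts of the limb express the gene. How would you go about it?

Most people would stain heterozygotes, cut sections and read the blue as the gene's expression pattern, and that is the right approach here.

The time to hesitate is when a replacement has never been compared with the native RNA, or when it copies a design known to fail. At Hotair, removing nearly the whole gene from exon 1 gives the mutant phenotype without a working reporter, although an exon 2 allele reports properly. That warning rests on one locus and does not extend to every exon 1 design. Your own allele already stains where the RNA is found, at the age you want to examine. That agreement validates it, which the short digits alone could not do.

1. Cross heterozygotes with wild types, collect embryos at day 12.5, and genotype the yolk sacs. Use heterozygotes for the map, because altered limb development in homozygotes could shift the pattern.

2. Fix about five heterozygotes lightly, using the conditions that already work for you. Overfixation reduces enzyme activity.

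3. Stain them for up to 24 hours, together with wild-type littermates and a proven lacZ line. These are the routine checks on background and reagents.

4. Photograph the whole embryos, postfix them, and section the limbs in a consistent orientation. If the stain has not penetrated the deeper tissue, stain frozen sections directly.

5. Score the ectoderm, the distal mesenchyme, the digit condensations and the tissue between the digits separately. Allow for absence of specific staining in each region, and judge it against the matching wild-type section.

6. Report the domains that recur across embryos. Name the exact allele in the legend, and show your existing in situ image beside the whole-mount stain.

You have no reason to build an exon 2 allele or delay the sectioning. This line can supply both the expression map and the knockout analysis.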